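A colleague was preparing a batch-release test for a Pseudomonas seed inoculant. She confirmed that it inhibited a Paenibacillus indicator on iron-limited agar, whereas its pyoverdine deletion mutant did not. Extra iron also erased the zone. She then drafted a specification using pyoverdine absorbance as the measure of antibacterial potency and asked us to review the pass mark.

Check that purified pyoverdine reproduces the zone, on the same agar and at the level the inoculant makes, before setting any pass mark. The deletion and the iron both disable a pathway that could also support a different antimicrobial, so an absorbance test might approve inactive batches. Compare pigment and activity across low-iron growth media as well, keeping the assay agar constant. If realistic doses act weakly, or pigment-rich cultures lack activity, release batches by bioassay. The present evidence establishes only that potency requires the pathway.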